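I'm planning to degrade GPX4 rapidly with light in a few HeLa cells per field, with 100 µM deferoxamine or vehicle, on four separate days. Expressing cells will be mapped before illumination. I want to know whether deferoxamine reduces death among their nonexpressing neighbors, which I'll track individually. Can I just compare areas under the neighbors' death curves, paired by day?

Best answer: You're applying a poorly permeant drug to intact cells, which always raises the question of where it has to act. Anything sheltered from a drug will seem indifferent to it. In this system, triggered cells can die despite hours of deferoxamine, probably because it misses their internal iron. Labs disagree on that, so anyone testing those cells' iron dependence should check with a permeable chelator such as 100 µM 2,2′-bipyridyl.

Your question, though, is whether this particular drug protects neighbors. The triggered cells may well die, but they aren't in your curves, and you're concluding nothing about their iron. Go ahead with deferoxamine and vehicle. Plot percent neighbor death against time, calculate one area per condition per day, and compare the four pairs.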